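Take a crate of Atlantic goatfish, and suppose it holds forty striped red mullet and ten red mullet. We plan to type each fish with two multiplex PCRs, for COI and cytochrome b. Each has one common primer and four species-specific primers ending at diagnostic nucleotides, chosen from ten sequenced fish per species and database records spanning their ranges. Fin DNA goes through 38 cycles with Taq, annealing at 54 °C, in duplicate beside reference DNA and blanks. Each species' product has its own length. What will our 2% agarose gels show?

Taq extends a primer efficiently when its 3′ end matches the template, so each species' DNA favours one primer and yields a product of characteristic length. Could an individual variant at that site mislead us? We chose the sites from sequenced fish and range-wide records, so such variants should be rare. One would usually cost us a band at one gene while the other still identified the fish, and a convincing misidentification would require both genes to mimic the same wrong species. We therefore expect forty fish to show the striped red mullet band and ten the red mullet band in each multiplex, with duplicates agreeing, sizes matching the references and blanks empty.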